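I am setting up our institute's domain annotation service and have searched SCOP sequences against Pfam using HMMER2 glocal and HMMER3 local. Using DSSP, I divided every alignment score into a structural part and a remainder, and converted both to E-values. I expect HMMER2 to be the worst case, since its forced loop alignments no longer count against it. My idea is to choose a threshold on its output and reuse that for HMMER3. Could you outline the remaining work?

The worse case is likely to be HMMER3. Its reported wrong-superfamily hits tend to have smaller fold-critical E-values, so HMMER2's threshold would be too lenient. Its preselection of high-scoring fragments probably contributes, although the cause is unsettled.

First, set some superfamilies aside for validation. Link every superfamily to all its corresponding models, and call hits to any other model negatives.

Next, sort each program's negatives separately by fold-critical E-value. For a 1% passing rate, take each list's first percentile as that program's cutoff. Rough starting expectations are 1e-6 for HMMER2 and 1e-9 for HMMER3, but these have narrow support, so trust your own percentiles. Repeat for the ratio of fold-critical to remnant E-value, where small values indicate support from the core.

Finally, measure sensitivity and error rates on the reserved superfamilies, and inspect strong negatives for real structural similarity. Publish counts beside rates, because HMMER2 may report far more negatives overall. Recalibrate whenever the service changes its versions, library, filters or reporting thresholds.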